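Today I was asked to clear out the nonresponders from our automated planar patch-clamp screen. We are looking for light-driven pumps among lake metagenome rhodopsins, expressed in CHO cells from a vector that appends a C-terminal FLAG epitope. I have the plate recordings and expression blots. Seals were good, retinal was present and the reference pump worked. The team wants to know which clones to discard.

I can't discard any yet. FLAG is small, but an epitope directly on the C terminus can kill photocurrent just as GFP can, and a blot wouldn't reveal that. I'll mark the nonresponders unresolved and rerun each beside two new versions. One will be tag-free. The other, covering poor surface delivery too, will carry an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) and the Kir2.1 trafficking signal separating rhodopsin from FLAG. The precedent is essentially a single protein, so I'll judge the benefit within each plate.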